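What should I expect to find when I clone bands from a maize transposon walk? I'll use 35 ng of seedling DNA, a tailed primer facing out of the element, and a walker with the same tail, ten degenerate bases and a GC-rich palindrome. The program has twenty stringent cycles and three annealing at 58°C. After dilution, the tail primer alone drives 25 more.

Your last round will copy anything tailed at both ends, so ask how hard it is for each competitor to qualify. A route with many starting points can still lose if it demands two rare successes while its rival demands one.

For illustration, give linear amplification 1,000 junction strands and the genome 100,000 pairs of walker sites. A simple tally predicts clones full of junk. But if a walker primes one time in a thousand, you get about one junction for every 0.1 background molecule, and reamplification roughly keeps that ratio. Nobody has measured the real probability, so this is only the likely explanation.

Expect your discrete bands to be real transposon junctions, despite all the repeats in maize. What you must control is the number of 58°C cycles, since each extra one lets background build. Three is fine, and five is the ceiling. Reamplify first rounds containing each primer alone too, and drop to one or two permissive cycles if the walker lane shows bands or heavy smearing. With clean controls, your clones should read from the primer through the element's end and into flanking DNA.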